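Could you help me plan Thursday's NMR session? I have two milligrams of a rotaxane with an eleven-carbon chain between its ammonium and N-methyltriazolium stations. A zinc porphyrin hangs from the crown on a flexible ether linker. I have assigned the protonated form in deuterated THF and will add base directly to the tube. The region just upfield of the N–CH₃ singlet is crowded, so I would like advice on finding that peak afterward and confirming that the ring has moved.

Look downfield first, roughly 0.6 ppm above the methyl's present chemical shift. An upfield search suits porphyrin-free shuttles, but here it could lead you to the wrong peak. Despite the long chain, your dication is probably folded, with the porphyrin shielding the vacant triazolium. Moving the crown onto that station opens the fold and removes more shielding than it adds.

1. Record proton and HSQC spectra before and after adding base. Identify the methyl through its carbon correlation, since the direction of its movement is more dependable than the amount.
2. Confirm the ring's position separately. The triazolium C–H should gain about 1.5 ppm, its adjacent CH₂ should gain about 0.7 ppm, and the CH₂ groups beside the ammonium should lose about 1.2 ppm.
3. Examine the middle of the chain, where changes of 0.1–0.4 ppm would be consistent with a loosening fold.
4. If you can, switch an analogue with a bare crown. An upfield methyl there would implicate the porphyrin, although the folded geometry itself is supported mainly by modeling.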